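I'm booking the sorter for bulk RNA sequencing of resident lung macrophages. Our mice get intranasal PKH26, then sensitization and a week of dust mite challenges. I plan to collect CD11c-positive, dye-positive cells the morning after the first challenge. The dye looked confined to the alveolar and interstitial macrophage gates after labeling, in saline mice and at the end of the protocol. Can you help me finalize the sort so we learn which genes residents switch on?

Pilot your sorting day first. Dendritic cells can become dye-positive just during challenges, even with monocytes and granulocytes negative, and their transcripts would look like induced macrophage genes. Your existing checks miss that window.

Examine three or four labeled, challenged mice that morning and, because the timing is uncertain, more late that week. Include labeled saline controls and a challenged mouse without dye. Separate dendritic cells using CD64 and MerTK, then measure their labeled count and fraction. Sort on macrophage identity before dye, keeping labeled interstitial macrophages as their own sample.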